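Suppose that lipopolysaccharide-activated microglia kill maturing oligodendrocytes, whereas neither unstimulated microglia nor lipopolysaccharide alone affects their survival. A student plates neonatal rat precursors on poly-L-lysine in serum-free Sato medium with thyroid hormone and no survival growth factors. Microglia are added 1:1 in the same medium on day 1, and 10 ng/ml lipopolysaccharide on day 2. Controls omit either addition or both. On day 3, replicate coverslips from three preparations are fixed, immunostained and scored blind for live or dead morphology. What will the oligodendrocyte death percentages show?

Let's draw four boxes: oligodendrocytes alone, with lipopolysaccharide, with microglia, and with both. Thyroid hormone drives maturation and could influence vulnerability, but it is in every box, and the microglia arrive in the same medium, so its concentration stays constant. It cannot by itself produce a difference confined to one box.

Without survival growth factors, we expect some newly differentiating cells to die anyway. Would that background really be shared? It would not if resting microglia supplied trophic support, but we are given that they leave survival unchanged. It would hide the killing only if nearly all control cells were already dead, which is unlikely by day 3 in ordinary insulin-containing Sato medium.

We should also allow for corpses detaching or being eaten, particularly by activated microglia. That could shrink the measured difference, but erasing it would require clearing nearly all the extra dead cells within a day. Recording live oligodendrocytes per coverslip would reveal such losses.

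So we expect similar, possibly appreciable, background death in the three controls, and a clearly higher percentage with microglia plus lipopolysaccharide. That excess reflects killing by activated microglia, although the information given does not fix its size.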